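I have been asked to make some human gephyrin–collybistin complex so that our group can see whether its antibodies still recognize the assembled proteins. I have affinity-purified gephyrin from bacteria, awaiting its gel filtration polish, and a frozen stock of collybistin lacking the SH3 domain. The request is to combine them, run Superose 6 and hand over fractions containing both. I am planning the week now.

My habit would be to keep the tidy trimer peak and throw away everything ahead of it. Here that could cost me the whole job. Deleting SH3 does not make collybistin stay with isolated trimers through a column, probably because their E domains rarely dimerize.

I will therefore save the material near 1.2 MDa as its own stock. It should assemble without additives, whereas trimers need brain lipid to give a similar amount. Combining the larger oligomers with lipid should yield the most, so that will be my production mix.

I need Folch fraction I dissolved in 1% dodecyl maltoside (DDM), then lipid and both proteins at roughly 17 µM each. After half an hour on ice and a spin, I will run it in reducing Tris, pH 7.5, with 150 mM NaCl and 0.01% DDM, and collect the void, nominally beyond 5 MDa.

I cannot assume our constructs behave this way, so I will first pilot both stocks with and without lipid. Before handing anything over, I want both bands in the void, above what either protein gives alone with micelles.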